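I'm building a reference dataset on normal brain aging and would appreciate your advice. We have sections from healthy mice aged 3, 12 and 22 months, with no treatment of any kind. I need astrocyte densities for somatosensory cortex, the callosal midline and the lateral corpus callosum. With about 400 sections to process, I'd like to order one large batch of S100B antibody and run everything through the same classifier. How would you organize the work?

Hold the order until you know which astrocytes the antibody finds in each region. In untreated mice, S100B can be absent from as many as four in ten GFAP-positive cells of the lateral callosum. Your reference could show a regional deficit, or an age trend, that comes from expression alone. That figure is an upper estimate with little evidence behind it, so it cannot serve as a correction, and you should check each age yourself.

Begin with a pilot on spare sections from all three ages, stained together for S100B, GFAP, SOX10 and DAPI. Fix the mediolateral coordinates of your fields and keep the three regions separate throughout.

Next, remove SOX10-positive cells from consideration, since S100B also marks some oligodendroglia. Record the remaining cells as G for GFAP alone, S for S100B alone and B for both. For every region and age, work out (S+B)/(G+S+B) for S100B and (G+B)/(G+S+B) for GFAP. True coverage may be lower, because astrocytes with neither protein are not counted.

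Then select, region by region, a marker whose coverage is high and changes little with age. Let this outweigh convenience. GFAP may serve better in the lateral callosum, but avoid it in healthy cortex, where protoplasmic astrocytes often have none detectable. If you want one antibody throughout, ALDH1L1 is the candidate to test, with validation in all three regions.

Only now should you build the classifier. S100B can be scored over the nucleus and soma. GFAP needs three-dimensional nuclear segmentation and a surrounding shell, with signal connected to a cell body or emerging processes so that nearby fibers are rejected. Compare the output with blinded manual counts at each age, and count by eye wherever it fails. Passing this test says nothing about unlabeled cells.

Finally, name the marker beside every density you publish. GFAP climbs with reactivity, so confirm any age difference with an independent marker before calling it a change in total astrocytes.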